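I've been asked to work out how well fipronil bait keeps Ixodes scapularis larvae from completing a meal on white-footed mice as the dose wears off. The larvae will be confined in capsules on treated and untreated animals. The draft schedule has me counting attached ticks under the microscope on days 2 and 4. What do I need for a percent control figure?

I need the fed larvae themselves. Taking day 4 attachments from day 2 attachments undercounts completed meals, proportionally more on treated mice. With protection fading, that would inflate my figure by roughly 10 to 15 percentage points and could hide survivors behind an apparent 100%.

So each mouse gets its own water moat, which I'll search twice daily through day 4, and longer while live larvae feed. I'll average the replete larvae recovered per control mouse (C) and per treated mouse (T), then report 100 × (C − T) / C.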